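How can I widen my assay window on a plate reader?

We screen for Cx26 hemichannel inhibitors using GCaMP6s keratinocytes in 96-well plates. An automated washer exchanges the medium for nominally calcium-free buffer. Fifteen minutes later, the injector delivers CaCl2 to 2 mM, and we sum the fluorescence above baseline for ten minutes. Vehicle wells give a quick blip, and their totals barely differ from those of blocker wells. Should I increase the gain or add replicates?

Try putting 60 µM Ca2+ in the wash buffer first. Your blip is probably the initial influx. Keratinocytes can follow it with a long wave, cresting two to three minutes after injection, which accounts for most of the sum. Starting as low as 20 µM can eliminate that wave even though low Ca2+ favors opening, possibly because internal stores empty. A plate reader depends on this cellular response just as a microscope does, and neither gain nor replication will restore it.

Support for an exact cutoff is slim, so fill columns with 20, 40, 60 and 100 µM Ca2+, giving half of each column 100 µM flufenamic acid. Wait 15 minutes at room temperature, read a 20-second baseline, inject to 2 mM, and read for ten minutes. End with about 0.4 µM ionomycin, which should give clearly the highest peak. Divide the baseline-subtracted trace by the ionomycin rise and integrate between the two additions.

Screen in whichever buffer gives two phases in vehicle wells and the cleanest separation from blocker wells.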